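Cells respond to the steps that ready them for an assay, and the assay includes that response.

In cotton seedlings, the bacteria and surfactant used to deliver a reporter gene can themselves switch on wound-responsive genes. Stronger strains provoke more of this, so apparently normal promoter activity may reflect the delivery.

Likewise, drugs meant to hold ribosomes in place can, with harsh treatment, reduce the signal from an associated protein. They probably provoke a shutdown of translation initiation, altering the state they were meant to preserve.

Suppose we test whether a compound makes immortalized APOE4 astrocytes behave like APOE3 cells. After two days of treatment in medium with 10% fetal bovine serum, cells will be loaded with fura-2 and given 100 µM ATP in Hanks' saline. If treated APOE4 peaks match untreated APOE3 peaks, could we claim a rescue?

Our preparatory step is serum removal, and it changes the reference cells. Within 2-5 minutes, APOE3 peaks rise to APOE4 levels, probably because lipoproteins are lost. An inert compound would therefore give the same match. Unlike a drug exposure, this step cannot usefully be shortened, so serum must stay.

1. Keep 10% serum in washes, perfusate and ATP solution, allowing 20-30 minutes after loading.
2. Confirm that vehicle-treated APOE4 peaks are roughly 2.5 times APOE3 peaks.
3. Claim rescue only if the compound closes that gap.
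4. Run serum withdrawal as a separate arm.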